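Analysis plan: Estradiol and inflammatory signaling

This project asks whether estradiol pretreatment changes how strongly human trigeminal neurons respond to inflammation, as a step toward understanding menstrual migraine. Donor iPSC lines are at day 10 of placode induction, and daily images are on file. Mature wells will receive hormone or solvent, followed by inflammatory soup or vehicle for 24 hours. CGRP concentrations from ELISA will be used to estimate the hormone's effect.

Only cultures replated whole will enter the analysis. Selecting placodes alone discards the neighboring flat cells thought to preserve CGRP expression, which could conceal any hormone effect. Around day 15, we will therefore dissociate each dish completely with Accutase and seed 200,000 unsorted cells/cm² on Matrigel, with 2 µM forskolin in every group's medium. The outcome, measured no earlier than day 55, will be soup-evoked CGRP divided by vehicle CGRP. Because the preparation is only lightly validated, each line must show a clear response without hormone before we compare ratios between pretreatments.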